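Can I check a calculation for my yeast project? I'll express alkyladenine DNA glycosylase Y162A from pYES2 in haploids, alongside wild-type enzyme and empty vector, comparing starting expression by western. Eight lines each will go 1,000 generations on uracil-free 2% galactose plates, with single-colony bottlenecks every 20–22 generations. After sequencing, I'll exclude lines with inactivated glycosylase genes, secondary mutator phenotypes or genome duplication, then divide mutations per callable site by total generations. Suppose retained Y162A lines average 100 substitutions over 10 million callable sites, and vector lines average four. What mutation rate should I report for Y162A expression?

I'll start with the arithmetic. One hundred substitutions divided by 10 million sites and 1,000 generations gives 1 × 10⁻⁸ per site per generation. The vector gives 4 × 10⁻¹⁰, which is a reasonable background for haploid yeast.

My main question is whether the cells experience Y162A throughout those generations. A line that lost activity halfway would report about half the active rate. However, excluding inactivated genes addresses the most direct escape, uracil selection retains the plasmid, and growth on galactose as the carbon source selects against losing GAL induction. The copy number of pYES2 can still vary, and a costly protein would favour fewer copies, which a starting western wouldn't reveal. To make even a twofold difference, though, mutagenic activity would have to average half its starting level across the retained lines. Nothing given indicates that, and copy-number variation is part of expression from this vector. An endpoint western would be needed mainly if I wanted to compare mutant and wild-type potency per unit of protein.

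I also wonder whether selection removes enough mutations to matter. This rate amounts to roughly 0.12 substitutions per genome per division, most with little fitness effect. Single-colony bottlenecks allow mildly harmful changes to accumulate, and lethal substitutions are a small minority. That should cause only a modest undercount, far smaller than the difference from vector.

I would report 1 × 10⁻⁸ substitutions per callable base per generation, about 25 times the vector rate, or an excess of 9.6 × 10⁻⁹. I'd describe it as the average substitution rate over 1,000 generations in retained lines carrying galactose-induced pYES2-Y162A, state how many lines were excluded and why, and give the wild-type enzyme's rate alongside it to show how much is specific to Y162A.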